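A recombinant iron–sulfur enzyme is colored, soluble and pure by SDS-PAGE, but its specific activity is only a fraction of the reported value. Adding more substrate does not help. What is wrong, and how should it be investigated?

Most likely, only a fraction of the enzyme carries the correct, intact cluster. Overexpression often outruns cluster assembly, and oxygen can degrade [4Fe–4S] clusters to inactive forms that are still colored. SDS-PAGE cannot distinguish these from holoenzyme.

Start by measuring iron, acid-labile sulfide and protein on one desalted sample, and compare its UV-visible spectrum with the published one. If activity per cluster is normal, incomplete loading explains the shortfall. A broad band near 400 nm suggests [4Fe–4S], while features near 330, 420 and 460 nm suggest [2Fe–2S]. EPR can reveal oxidized [3Fe–4S] near g = 2.01.

Then try anaerobic reconstitution. Reduce 50 µM protein with 5 mM DTT, slowly add ferrous iron and sulfide to about 1.5 times the expected content, incubate for two hours, desalt and assay without air exposure. A substantial recovery supports the diagnosis. For future preps, purify anaerobically and consider coexpressing the isc or suf operon.

If the cluster is already intact, check the assay, especially any electron donor, partner protein or additional cofactor. Match the published temperature, pH and protein determination, since Bradford assays can overestimate these proteins and depress apparent specific activity. Failing that, check for soluble aggregates by gel filtration and remove the tag.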